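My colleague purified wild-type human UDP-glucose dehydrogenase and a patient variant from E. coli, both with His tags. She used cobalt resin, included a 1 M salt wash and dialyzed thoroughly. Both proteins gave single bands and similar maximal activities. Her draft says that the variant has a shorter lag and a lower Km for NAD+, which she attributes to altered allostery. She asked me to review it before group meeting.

Rates from this enzyme, as ordinarily purified from E. coli, reflect a bound host inhibitor, UDP-4-keto-xylose. It withstands salt, dialysis and gel filtration, creating a lag and raising apparent Km values while sparing maximal turnover. Her checks could not detect it, and her variant may simply carry less.

She should remake both proteins, adding an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak clears. That buffer must contain no glycerol, which would complex borate and lower the pH. She can then elute and dialyze as usual, confirming that the variant has tolerated the treatment.

To verify removal, she should scan each imidazole-free protein near 7 mg/mL, boil it for one minute, cool, spin and scan the supernatant. With 1 cm readings, supernatant A262 / 9,820 gives molar nucleotide, and (original A280 − supernatant A280) / 50,600 gives molar subunits. The ratio should be near zero for both, and the wild-type lag should disappear. Only differences that remain can be credited to the mutation.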